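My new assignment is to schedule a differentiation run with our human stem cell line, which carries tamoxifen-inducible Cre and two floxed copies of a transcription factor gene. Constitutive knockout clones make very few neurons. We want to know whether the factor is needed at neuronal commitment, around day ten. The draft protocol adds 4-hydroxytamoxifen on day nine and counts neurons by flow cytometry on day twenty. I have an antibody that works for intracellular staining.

Day nine is only when Cre gets activated. The date I need is when the factor is gone. With gradual excision and a stable protein, cells could commit normally on day ten even if the factor is essential.

I will therefore run a pilot, sampling progenitors, committing cells and neurons. For each, I will genotype sorted cells and calculate remaining protein as (deleted-cell fluorescence − background) / (stage-matched vehicle-control fluorescence − background). I will inspect the histograms too, since an average can hide escapees. Then I will time dosing so that most cells lose the factor just before commitment. I cannot borrow that interval from another gene.

Within each culture, I will follow the deleted share. A decline suggests that escapees are taking over, and an increase suggests ongoing excision that cells tolerate. I will also check a target gene, without treating its decline as neuronal loss, and include the constitutive knockout as a reference.

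If neurons form while protein lingers, I will record that this degree of depletion was tolerated and leave the requirement open.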